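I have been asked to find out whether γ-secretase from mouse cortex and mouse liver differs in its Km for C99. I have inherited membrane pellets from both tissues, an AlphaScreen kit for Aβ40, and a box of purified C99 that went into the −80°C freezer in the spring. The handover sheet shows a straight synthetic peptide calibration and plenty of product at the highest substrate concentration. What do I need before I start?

Ordinarily I would thaw one batch for everything and trust those two checks. But stored C99 can stay very active at saturation while giving scattered, lagging or stepped readings at low substrate, exactly where I need accuracy for Km. Aggregates probably bridge the beads, and synthetic standards would not reveal that.

So my first job is to book a purification for every assay day. While the column runs, I will solubilize both membrane preparations in fresh 1% CHAPSO, dilute them and preincubate at 37°C for two to three hours. As soon as the C99 is eluted, neutralized and quantified, I will start both titrations together at 0.25% CHAPSO.

I will read promptly, including serial dilutions of my low-substrate reactions against standards with matching C99. Concentration times dilution factor must hold steady within replicate error. If it does, I can fit v = Vmax[S]/(Km + [S]) for each tissue's apparent Km. Otherwise I purify again.

The storage evidence comes from one laboratory, so I can put the spring aliquots through that same test before discarding them.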